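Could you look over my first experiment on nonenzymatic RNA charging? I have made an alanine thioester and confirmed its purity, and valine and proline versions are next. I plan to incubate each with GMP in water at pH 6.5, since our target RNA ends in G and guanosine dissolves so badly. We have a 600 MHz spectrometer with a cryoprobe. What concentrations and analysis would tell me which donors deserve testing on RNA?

Change the acceptor first. GMP's phosphate monoester makes its diol much less reactive, probably because the additional charge raises the hydroxyl pKa. Your RNA's last residue bears a singly charged diester, which behaves more like the unphosphorylated nucleoside. GMP could therefore make useful donors look inactive.

1. Use unprotected guanosine at about 2 mM, checking that it stays dissolved. If it does not, use adenosine. Very little acylation occurs at the free 5′-hydroxyl.
2. Add 200 mM thioester, with its amine unblocked, in 0.5–1 M MES at pH 6.5 and room temperature.
3. Record proton spectra for 24 hours or longer. From the H1′ signals, yield = (2′-ester + 3′-ester + bis-ester)/all nucleoside species. Expect roughly a fifth to a quarter with a simple alanine donor.
4. Include a matched GMP sample. Findings across laboratories are mixed, so measure the suppression yourself.
5. Take promising donors to labelled RNA paired with its complement, which limits reaction at internal hydroxyls. Run denaturing gels cold and near pH 5. A 3′-phosphate control should give almost nothing.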